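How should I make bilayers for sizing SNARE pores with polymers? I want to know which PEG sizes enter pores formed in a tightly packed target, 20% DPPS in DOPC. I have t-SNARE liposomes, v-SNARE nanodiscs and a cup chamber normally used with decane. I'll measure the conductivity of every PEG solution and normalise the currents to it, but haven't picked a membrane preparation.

Best answer: People will warn that PEG lowers conductivity, but your normalisation covers that.

The subtler issue is getting a sparingly soluble ingredient into a film by way of a solution. The film draws on what dissolved, however carefully you weighed the rest.

Because DPPS hardly dissolves in decane, painting would give you failures or a size cutoff for a membrane poorer in DPPS than you report. Switching to DOPS sacrifices the tight packing you wanted.

Let water carry the lipid. Make a 30 mM suspension, stir 1 µL of your t-SNARE liposomes into 5 µL, and leave the drop over the aperture in a vacuum desiccator for an hour. Put buffer in the cup and press firmly on top to dislodge the dried plug. Fill the other chamber, then reseal with a fine brush dipped in decane alone. Check thinning by capacitance, exchange the cis buffer, and get a quiet baseline before adding nanodiscs.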